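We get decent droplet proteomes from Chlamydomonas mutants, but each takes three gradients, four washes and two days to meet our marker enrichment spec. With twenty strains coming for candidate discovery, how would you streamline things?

I would drop the marker enrichment spec for screening, run all twenty with one gradient and two washes, and reserve the full protocol for the best few strains. In crude algal floats, MLDP can be abundant yet unenriched, perhaps because contaminants dilute it and shed coat enters the controls. Accept preparations with abundant MLDP and intact droplets by neutral lipid staining.

1. Pilot the shortcut on wild type and one awkward mutant, saving material after each gradient and wash. Choose the earliest stage that recovers most of your established droplet proteins with similar rankings.
2. Standardise cell density, light and nitrogen starvation time, and grow three independent cultures per strain. Freeze pellets only if the pilot shows that this is harmless, since thawing can increase thylakoid carryover.
3. Process randomised batches of six to eight, each including wild type. Wash by refloating in microtubes at about 20,000 g for 10 minutes, withdrawing the liquid from underneath.
4. Solubilise in SDS, clean up and digest by SP3 in plates, and run single-shot DIA. Acetone-precipitate very oily samples first.
5. Analyse matching total lysates. Set aside obvious contaminants and rank reproducible candidates by length-normalised abundance in the float, using enrichment over input to break ties, with no cutoff based on MLDP's ratio. This ranking may not suit every preparation, so check it in the pilot. Track MLDP and chloroplast, ER and mitochondrial markers in those data instead of blotting everything.

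Keep a second gradient for lipid-poor mutants or persistently green floats, where background can masquerade as a phenotype. If instrument time is the bottleneck, TMT with a pooled reference is a good alternative, although it compresses ratios. Confirm the leading candidates by fluorescent tagging, including a few abundant, unenriched ones, even without starvation induction or a predicted hydrophobic anchor.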